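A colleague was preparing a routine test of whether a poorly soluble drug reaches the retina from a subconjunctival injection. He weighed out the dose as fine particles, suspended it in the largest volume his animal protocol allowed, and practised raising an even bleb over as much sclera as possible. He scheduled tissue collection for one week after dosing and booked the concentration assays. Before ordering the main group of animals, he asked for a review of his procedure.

The most useful change is to shrink the injection while keeping the dose. He has treated spread purely as absorption area, yet it may also expose the particles to more conjunctival blood vessels and lymphatics, and large blebs can leak. A concentrated deposit can leave several times more drug in the retina after a week, so his procedure risks making a usable drug look poor.

He should first calculate the minimum volume as dose/(drug loading fraction × maximum injectable solids concentration). For example, 320 µg at 50% loading and 80 mg/mL needs 8 µL. He should confirm that he can deliver this reproducibly by assaying needle output, since settling and dead space become important. The depot belongs posteriorly, and any reflux should be recorded.

Next, he should compare this with his original volume, matching drug and excipient masses and varying only saline. If the volumes differ 20- to 100-fold, a provisional expectation is 3- to 20-fold higher levels from the smaller one.

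Each group needs about 1 + 16(s/ln R)² animals for 80% power at two-sided 5% significance. Here s is the pilot standard deviation of natural-log concentrations and R is the fold difference sought. Assuming 0.9 and 3 gives twelve.

His assay must quantify the low levels likely in the large-volume group, including active metabolites, and he should expect lower levels in larger eyes. A melanin-binding drug calls for pigmented animals and clean separation of retina from choroid and pigment epithelium, which can hold tenfold higher concentrations.

Lastly, he should add early and late collections and measure drug remaining at the injection site. A gap present immediately suggests reflux or underdosing, while one that widens suggests faster clearance.

This advice rests on little evidence, and neither mechanism is established. It identifies no optimal volume and may not extend to solutions, early peaks, polymer-controlled release or other routes.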